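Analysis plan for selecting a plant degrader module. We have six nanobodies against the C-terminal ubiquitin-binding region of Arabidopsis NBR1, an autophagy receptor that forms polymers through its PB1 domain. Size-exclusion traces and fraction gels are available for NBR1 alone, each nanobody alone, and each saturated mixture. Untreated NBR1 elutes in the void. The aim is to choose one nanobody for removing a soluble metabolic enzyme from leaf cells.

We will score assembly alongside binding, since a distant epitope does not guarantee intact polymers. A verified assembly-defective PB1 mutant will be run as a position marker, and full-length NBR1 will be quantified across all fractions. Movement toward that marker with bound nanobody will indicate disassembly, which scoring only the void would misread as poor binding. Such disruption is known from one p62 nanobody, so we will confirm it here by electron microscopy. We will advance a binder that remains with polymeric NBR1, because disruptive binders may clear only densely clustered cargo.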